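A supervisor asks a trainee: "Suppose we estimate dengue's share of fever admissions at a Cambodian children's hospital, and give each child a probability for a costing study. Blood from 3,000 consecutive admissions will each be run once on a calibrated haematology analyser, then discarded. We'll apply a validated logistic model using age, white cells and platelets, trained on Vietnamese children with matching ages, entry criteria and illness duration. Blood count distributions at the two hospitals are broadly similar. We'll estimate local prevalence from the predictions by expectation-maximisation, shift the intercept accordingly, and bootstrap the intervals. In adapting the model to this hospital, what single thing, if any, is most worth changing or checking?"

Consecutive admissions limit selection bias, a calibrated analyser limits measurement drift, and matching ages, entry criteria and illness duration remove the obvious reasons for dengue to look different at the two hospitals. Each child is then reduced to three numbers, and the blood, which holds the only direct evidence of the diagnosis, is thrown away.

Expectation-maximisation recovers prevalence from those numbers only if their distributions within the dengue and non-dengue groups are the same as in Vietnam. That is plausible for dengue, but the other group is a mixture of whatever else causes fever locally. Typhoid, rickettsial infections, malaria and other viruses can lower platelets or white cells, and their shares vary between hospitals. Any excess of such children will be counted partly as dengue. Broadly similar blood counts overall do not exclude this, since less dengue and more of its mimics can produce much the same distribution.

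A simplified threshold calculation shows the scale. Suppose the model flags 80% of dengue and 10% of other fevers in Vietnam, but 20% of other fevers in Cambodia. At a true prevalence of 15%, it flags 29% of admissions, which the Vietnamese rates translate into a prevalence of 27%. These figures are illustrative, but expectation-maximisation has the same weakness. The intercept shift then carries the error into every child's probability and into the costs, while the bootstrap merely gives a narrow interval around the wrong value.

The main risk is therefore a biased prevalence that the planned data cannot reliably expose. The change most worth making is to keep residual plasma from a random sample of about 400 admissions across the whole period and test it for dengue by PCR or NS1, with IgM for late presenters. That would estimate prevalence directly to about four percentage points either way and allow the model to be recalibrated against local diagnoses.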